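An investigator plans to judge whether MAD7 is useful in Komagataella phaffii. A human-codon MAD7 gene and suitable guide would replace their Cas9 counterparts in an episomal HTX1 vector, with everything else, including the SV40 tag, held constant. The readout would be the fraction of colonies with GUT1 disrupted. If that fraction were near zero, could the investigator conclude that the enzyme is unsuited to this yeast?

The mutant fraction reflects nuclease, tag, coding sequence and guide together, so a low value cannot single out the enzyme. Here, human-codon MAD7 gives few or no mutants with SV40 and far more with the host's Set7 NLS. With Set7, the codon optimization still moves editing between about a fifth and nine-tenths of colonies. It follows that a fair test needs a C-terminal Set7 NLS and either an exact copy of a validated human-codon sequence or several versions. Run these beside SV40 with one proven guide, and judge MAD7 by the best construct.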